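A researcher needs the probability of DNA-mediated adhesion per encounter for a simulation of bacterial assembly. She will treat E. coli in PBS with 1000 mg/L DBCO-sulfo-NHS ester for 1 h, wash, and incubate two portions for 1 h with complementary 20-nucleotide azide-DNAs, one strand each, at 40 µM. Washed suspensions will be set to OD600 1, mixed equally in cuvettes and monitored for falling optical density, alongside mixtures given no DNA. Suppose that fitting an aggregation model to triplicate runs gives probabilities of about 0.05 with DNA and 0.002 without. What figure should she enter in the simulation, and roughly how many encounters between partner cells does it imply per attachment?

I'll start with whether anything runs out. DNA at 40 µM supplies about 2×10^16 strands per millilitre, or roughly ten million per cell at a few billion cells per millilitre. That should be ample for coating, and washing removes free strands that could block partners. A 20-base duplex is also stable in PBS at room temperature, so contacts with several duplexes should hold.

Next I'll compare rates. OD 1 is roughly 8×10^8 cells per millilitre, half of them partners for any given cell. A Brownian collision coefficient of about 10^-11 millilitres per second gives a partner encounter roughly every four minutes. At a probability of 0.05, attachment takes on the order of an hour, or less with swimming or mixing. Single cells settle at well under a millimetre per hour, so aggregation should be measurable against that background, which the no-DNA mixtures share.

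Could the coating make cells sticky without base pairing? The no-DNA control does not strictly exclude this, but nonspecific sticking would have to rise about 25-fold to explain the result. E. coli is already negatively charged, and both acylating its amines and adding DNA make it more so. PBS screens that repulsion but supplies no appreciable multivalent cations to bridge strands. I would expect the coating to leave background sticking similar or lower. A same-strand mixture could confirm this, but I see no reason to discount the fit.

She should enter about 0.05 per encounter between complementary cells, implying roughly 20 encounters per attachment. Subtracting background gives 0.048, or about 21 encounters, which is an immaterial difference. She can use 0.002, about one in 500, for background adhesion. Since the probability is a fitted quantity, her simulation should define partner encounters as the aggregation model did.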